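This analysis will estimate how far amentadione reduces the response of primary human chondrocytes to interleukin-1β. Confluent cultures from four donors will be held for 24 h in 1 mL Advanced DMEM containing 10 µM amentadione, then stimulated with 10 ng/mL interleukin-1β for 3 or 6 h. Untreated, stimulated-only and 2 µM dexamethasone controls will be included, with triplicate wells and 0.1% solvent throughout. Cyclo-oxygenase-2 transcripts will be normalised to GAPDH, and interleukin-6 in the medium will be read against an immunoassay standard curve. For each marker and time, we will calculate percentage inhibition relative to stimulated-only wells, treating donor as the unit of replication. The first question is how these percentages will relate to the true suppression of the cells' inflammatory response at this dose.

A fall in these markers could reflect cell damage during the 24 h pretreatment. To mimic substantial inhibition, though, amentadione would need to remove or disable a substantial fraction of the cells. Nothing here suggests that 10 µM does so in confluent chondrocytes, and the solvent is low and matched. Simple cell loss would also lower interleukin-6 while largely cancelling out of the cyclo-oxygenase-2 to GAPDH ratio. Steady GAPDH Cts, RNA yields and monolayer appearance would make this explanation unlikely, and a parallel viability reading would document it.

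The other consideration is basal output. Stimulated-only wells contain both basal and induced signal, including any interleukin-6 accumulated during pretreatment if the medium is not replaced. If basal output were a tenth of the stimulated value, completely blocking induction would read as 90% inhibition. Interleukin-1β at 10 ng/mL normally induces both markers strongly in chondrocytes, so the discrepancy should be modest. It will be greatest for interleukin-6 at 3 h, when secretion is still catching up with transcription. Your untreated wells measure this baseline directly, so you can subtract it for each donor and time.

The percentages should therefore be fair estimates of how far 10 µM amentadione suppresses these two responses, with no reason to expect a large systematic bias. Calculate them from linear expression values and concentrations within the standard curve, and use 100 × (stimulated − treated)/(stimulated − untreated) when you mean inhibition of the induced component. The two markers and times need not agree, since one measures current transcript abundance and the other accumulated protein, so report them separately with dexamethasone as the benchmark.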